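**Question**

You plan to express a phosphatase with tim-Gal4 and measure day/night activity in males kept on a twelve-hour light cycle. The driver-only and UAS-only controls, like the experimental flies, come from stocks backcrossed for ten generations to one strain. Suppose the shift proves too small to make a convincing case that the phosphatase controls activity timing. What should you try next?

**Model answer**

Genetic background is the obvious worry, but the shared backcrossing largely answers it. The remaining gap is that no control undergoes the intervention with its specific ingredient missing, so the intervention's general effects get assigned to that ingredient. In prime editing, merely bringing a DNA-nicking enzyme to a reporter gene can lower its protein without any edit, which inflates apparent editing.

Driving a protein in clock cells corresponds to bringing in that enzyme. More flies might therefore only lend significance to a false phosphatase function. Even unrelated proteins expressed with tim-Gal4 can redistribute day/night activity, for uncertain reasons, leaving period and rhythm strength intact. Parental controls cannot show this.

Next, add driven lacZ and luciferase and their UAS-only controls, matched for background and copy number. Record about 32 flies per genotype together, and pursue the phosphatase only if it differs from both proteins and its parents.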